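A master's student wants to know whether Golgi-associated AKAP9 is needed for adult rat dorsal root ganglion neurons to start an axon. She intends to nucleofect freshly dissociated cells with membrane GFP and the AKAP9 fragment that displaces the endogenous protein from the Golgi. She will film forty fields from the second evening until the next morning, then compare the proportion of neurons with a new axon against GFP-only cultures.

The detail that matters is that fragment-expressing neurons must last through the night.

**1. Why could her comparison mislead?**
The fragment lowers long-term viability in these cells. Even an overnight movie can be lost, and dying neurons can pass for neurons unable to initiate.

**2. What should she do instead?**
She should begin with CRISPR knockout, delivering BFP-marked Cas9 targeting AKAP9 with membrane GFP (0.5–1 µg each, 2 µg maximum), alongside a non-targeting guide. She should verify depletion with AKAP9 and GM130 staining at 48 hours, and earlier too for early failures. Initiation is scored blind in living cells that began without axons, with deaths counted apart. The fragment remains useful for short readouts in healthy cells.

**3. Does switching guarantee healthy neurons?**
It does not. Whether the harm comes from the fragment or from losing Golgi AKAP9 is unsettled, so knockout might just delay it. She should track marked cells from 24 hours until a day beyond filming, and report a defect only if survival matches controls and a second guide agrees.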